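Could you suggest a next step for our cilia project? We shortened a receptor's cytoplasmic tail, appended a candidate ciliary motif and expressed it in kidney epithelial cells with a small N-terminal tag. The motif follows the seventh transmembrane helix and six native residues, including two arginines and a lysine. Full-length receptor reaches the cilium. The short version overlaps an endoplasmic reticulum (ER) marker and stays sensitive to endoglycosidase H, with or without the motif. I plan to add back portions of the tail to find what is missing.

Adding back portions of the tail is the standard approach, and it can mislead when the original cut was flush with the helix. Such a cut can remove the basic residues that help seat the helix, so a restored domain gets credit for what one lysine could have done. Your construct keeps its native arginines and lysine. That explanation does not apply, so go ahead with your plan.

1. Restore helix 8, any lipid attachment site and the distal tail in separate constructs, each with and without the motif. These may supply folding or export functions that the short receptor lacks.
2. Keep the small N-terminal tag, since a fluorescent protein at the cut could stabilize the truncation.
3. Look for endoglycosidase H resistance as evidence of ER exit, using PNGase F as the fully deglycosylated control.
4. Divide background-subtracted ciliary signal by whole-cell signal, and compare with full-length, untargeted and ER-resident references.

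For now, report that the motif does not rescue export of this truncation. Judge ciliary targeting in constructs that leave the ER.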